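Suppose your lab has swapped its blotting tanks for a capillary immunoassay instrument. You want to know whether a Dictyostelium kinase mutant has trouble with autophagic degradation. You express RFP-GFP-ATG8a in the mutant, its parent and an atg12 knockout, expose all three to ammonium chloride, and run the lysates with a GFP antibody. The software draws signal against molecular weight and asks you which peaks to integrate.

Many of you would put a window at 27 kilodaltons, because that works for a single GFP tag. But this protein carries two fluorophores, and in these treated amoebae they can remain attached to each other after ATG8a is gone. Your window could be empty in every capillary, making a defective strain look just like its parent.

Look near 54 kilodaltons. It is tempting to call that peak a halfway product and skip it, yet it may be the only cleavage product you get.

Capillary sizing can shift, so establish identity with antibodies. The joined pair should react with anti-GFP and anti-RFP, but not anti-ATG8a. Then take its baseline-corrected area on the GFP trace and divide by that area plus the area of the intact reporter, around 70 kilodaltons. This gives you an index for comparing strains treated alike.

We know this behavior from only one construct under one treatment, so check that your index falls in the knockout. Should an autophagy-dependent free GFP peak turn up too, count it in both the product and the total.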